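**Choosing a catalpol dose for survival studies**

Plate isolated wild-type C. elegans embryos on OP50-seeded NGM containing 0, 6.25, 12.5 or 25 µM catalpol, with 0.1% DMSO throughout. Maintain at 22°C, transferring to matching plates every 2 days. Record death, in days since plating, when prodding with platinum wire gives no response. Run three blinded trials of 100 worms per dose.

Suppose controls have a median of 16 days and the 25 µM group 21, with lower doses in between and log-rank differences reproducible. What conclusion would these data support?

The median rises by 5 days, or about 31%, with intermediate doses giving intermediate survival. Solvent is matched, scoring is blinded and the differences repeat across three trials, so chance and observer bias are poor explanations.

Because exposure and the clock both start at the embryo, any slowing of larval development would be counted as extra life. Could that account for the gain? At 22°C, wild-type worms reach adulthood in roughly 2.5 to 3 days. To supply 5 extra days, catalpol would have to stretch that to about 8, nearly tripling development. Treated worms would still be larvae at the day 4 and day 6 transfers, while controls had long been laying eggs, which would be hard to miss when moving them by hand. A delay subtle enough to escape notice, perhaps several hours to half a day, would explain only about a tenth of the difference. Subtracting development gives median adult lifespans of roughly 13 and 18 days, and such a delay would leave that gap largely intact.

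The data would therefore support the conclusion that catalpol, given continuously from the embryo, extends C. elegans lifespan in a dose-dependent manner under these conditions, with the added time falling essentially in adulthood. The most effective dose tested is 25 µM, and that is the one to take forward into the survival studies.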